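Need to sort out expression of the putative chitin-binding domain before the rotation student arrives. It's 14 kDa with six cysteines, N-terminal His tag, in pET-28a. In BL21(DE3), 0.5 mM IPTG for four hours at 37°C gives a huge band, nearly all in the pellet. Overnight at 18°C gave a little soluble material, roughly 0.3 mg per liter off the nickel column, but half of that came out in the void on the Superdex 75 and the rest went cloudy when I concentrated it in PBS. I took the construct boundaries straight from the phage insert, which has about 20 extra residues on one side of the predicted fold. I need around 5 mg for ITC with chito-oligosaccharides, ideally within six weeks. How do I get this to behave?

I'd trim the construct and move to a host that forms disulfides. Six cysteines probably means three disulfides, which BL21's reducing cytoplasm won't form well, and the extra residues may add to the aggregation. Running your void fraction on a gel with and without reductant will reveal any disulfide-linked multimers.

Check the boundaries with AlphaFold, keeping all six cysteines and about three residues beyond the fold. Test trimmed and original versions in SHuffle T7 Express, grown at 30°C and induced with 0.1 mM IPTG overnight at 16 to 18°C. Include a cleavable MBP fusion, and judge it by monomer yield after cleavage.

Meanwhile, try refolding that abundant pellet, which may be your fastest route to 5 mg. Dissolve washed inclusion bodies in 6 M guanidine with 10 mM DTT, remove the DTT, and dilute to 0.05 mg/mL in cold 50 mM Tris pH 8.2, 0.4 M arginine, 2 mM reduced and 0.4 mM oxidized glutathione. Leave it for two days, then dialyze and purify.

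Keep reductants out of the final buffer, stay at least one pH unit from the pI, and confirm activity by chitin pulldown. If neither route gives active monomer by week three, try periplasmic export with a pelB leader.

For ITC, dissolve the sugars in the final dialysis buffer to avoid mismatch heats.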